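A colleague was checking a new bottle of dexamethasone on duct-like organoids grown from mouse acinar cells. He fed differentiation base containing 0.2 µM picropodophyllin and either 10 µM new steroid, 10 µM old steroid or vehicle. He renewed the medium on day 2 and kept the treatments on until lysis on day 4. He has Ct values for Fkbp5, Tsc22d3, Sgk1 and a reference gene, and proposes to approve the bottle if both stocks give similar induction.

His design is sound. Keeping these drugs on until harvest becomes a problem when a redifferentiation culture continues past day 4. They then restrain the late rise in enzyme transcripts, even though ductal and proliferation markers fall. His cultures ended on day 4, so all exposure lay within the period when both drugs belong in the medium. A washout arm would add nothing to this reagent check.

He should analyze the plate as planned. For each well, he subtracts the reference Ct from the target Ct to obtain ΔCt. Induction by each stock is then 2^(mean ΔCt of vehicle − mean ΔCt of steroid). Picropodophyllin was the same in every group, and all three targets respond to glucocorticoids, so the comparison addresses his question directly.

After confirming that the reference gene is stable and the old stock gave clear induction, he can approve the new bottle if it agrees within the assay's normal variation. His record should state that glucocorticoid activity was confirmed.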